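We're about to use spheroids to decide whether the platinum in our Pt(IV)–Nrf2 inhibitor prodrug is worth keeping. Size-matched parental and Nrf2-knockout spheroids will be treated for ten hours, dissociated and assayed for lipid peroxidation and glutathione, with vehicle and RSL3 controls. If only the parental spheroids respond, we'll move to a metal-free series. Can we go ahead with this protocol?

Your decision treats the knockout as lacking only a target, although the same gene supports the redox chemistry that opens the prodrug. When two payloads are freed by one reaction, anything that slows it holds back both, so a lost effect can't be assigned to either.

Nrf2-null spheroids may import less cystine and reduce Pt(IV) more slowly. They could stay quiet even if platinum causes the peroxidation, and you'd drop the very component you need. Other groups' findings are mixed, so this is a possibility for you to test.

The protocol needs additions, because a parental-only response wouldn't establish the mechanism. RSL3 demonstrates only that the signal can rise, and Nrf2 loss could lift the baseline while also delaying release. Your glutathione values can neither confirm nor exclude that delay, given that protein cysteines can be what reduces Pt(IV) in cells.

Measure uptake as total platinum in spheroids of each genotype, and release by LC-MS of intact prodrug and free inhibitor. Only if these are comparable does the lost response support Nrf2 dependence. Also add free cisplatin, which sidesteps reduction, the inhibitor alone, and both together, all matched to the prodrug dose. If the inhibitor alone lowers Nrf2 targets without raising peroxidation, treat it as a possible sensitiser and keep the platinum for now.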